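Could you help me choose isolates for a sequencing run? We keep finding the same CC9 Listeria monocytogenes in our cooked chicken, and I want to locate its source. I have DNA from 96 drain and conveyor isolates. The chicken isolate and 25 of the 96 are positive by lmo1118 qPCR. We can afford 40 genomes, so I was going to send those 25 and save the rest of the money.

Test the 71 negatives for other clonal complexes, and sequence those you cannot assign. Members of your chicken strain can lack lmo1118 even though the reference carries it, so sending only positives could hide the source.

Start with your plant's commonest complex and remove only clear positives. Using known positive and negative isolates at similar DNA concentrations, place each Ct cutoff just above the early true positives. Later signals stay unassigned. Confirm the leftovers' species, book their places first, and fill the run with positives across locations and dates. Judge matches by genome-wide distance.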